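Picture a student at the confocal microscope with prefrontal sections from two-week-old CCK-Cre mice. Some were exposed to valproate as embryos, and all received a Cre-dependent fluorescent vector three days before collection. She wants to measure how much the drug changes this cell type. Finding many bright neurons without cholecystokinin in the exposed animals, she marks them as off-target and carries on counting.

Her result could badly understate the drug's effect, because she may have just excluded the neurons it changed. A cell can lose detectable marker transcript and protein yet keep enough Cre for a prompt, fast virus to label it. She should stain exposed and control pups for Cre and cholecystokinin at the injection age. A larger marker-negative fraction among an unchanged number of Cre-positive cells says that affected neurons were reachable and belong in her count. We have only limited neonatal evidence for this, so she must check each age she uses.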